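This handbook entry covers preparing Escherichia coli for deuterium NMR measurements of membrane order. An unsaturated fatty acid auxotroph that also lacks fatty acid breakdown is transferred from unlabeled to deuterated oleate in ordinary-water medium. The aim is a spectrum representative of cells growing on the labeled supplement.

1. Leave the passage count open, because dilution alone cannot demonstrate readiness. Cerulenin-treated, breakdown-deficient B. subtilis in heavy-water minimal medium reportedly needs five to eight 1:20 passages for chain clearance and adaptation, where arithmetic suggests two. E. coli needs its own count.
2. Include an oleate-free culture, whose failure to grow confirms dependence on feeding.
3. Record regrowth time and run GC/MS at each transfer. Track unlabeled oleate and its derivatives, since this strain still makes saturated chains.
4. Harvest for NMR when the tracked chains fall below your preset limit and growth is reproducible.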